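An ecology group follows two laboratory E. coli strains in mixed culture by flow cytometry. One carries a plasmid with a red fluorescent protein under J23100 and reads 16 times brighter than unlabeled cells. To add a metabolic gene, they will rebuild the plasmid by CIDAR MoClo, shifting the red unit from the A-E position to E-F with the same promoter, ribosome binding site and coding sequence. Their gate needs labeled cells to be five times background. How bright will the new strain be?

Start from what the cytometer sees, which is autofluorescence plus reporter signal. Taking autofluorescence as 1, a strain of brightness B has a reporter signal of B - 1. If expression falls f-fold, only that term shrinks:

New brightness = 1 + (B - 1)/f.

Identical parts seem to imply f = 1. However, RNA polymerase also contacts DNA upstream of the -35 box, and with a minimal promoter that DNA includes the four-base assembly scar. The scar therefore helps set transcription, which a translational insulator cannot buffer. Allow f = 10 for any unmeasured junction. For J23100 going from A to E, expect a little worse, about 12. That gives 1 + 15/12, or just over twice background, so the gate would fail.

The simplest way to keep f near 1 is to leave the red unit at A. Otherwise, a spacer must separate scar from promoter. Because the spacer becomes the DNA that polymerase touches, even one designed to be neutral has an unpredictable effect. It has to be chosen by measurement.

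1. Measure the reporter behind each junction you need, and take the original strain as the target.
2. In the worst context, insert 36 random bases between scar and promoter. Run inverse PCR with two 5'-phosphorylated primers, each extended by 18 degenerate bases, then digest with DpnI and blunt-ligate.
3. Compare the geometric means of about two 96-well plates of clones with the target.
4. Retest and sequence the matches. If there are none, change the promoter or ribosome binding site.
5. Keep spacer and promoter together as one part, using different spacers for repeated promoters to limit recombination.
6. Change the upstream junction and confirm that brightness holds.

Polymerase can reach beyond 36 bases, so measure the finished plasmid before starting the mixed cultures.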